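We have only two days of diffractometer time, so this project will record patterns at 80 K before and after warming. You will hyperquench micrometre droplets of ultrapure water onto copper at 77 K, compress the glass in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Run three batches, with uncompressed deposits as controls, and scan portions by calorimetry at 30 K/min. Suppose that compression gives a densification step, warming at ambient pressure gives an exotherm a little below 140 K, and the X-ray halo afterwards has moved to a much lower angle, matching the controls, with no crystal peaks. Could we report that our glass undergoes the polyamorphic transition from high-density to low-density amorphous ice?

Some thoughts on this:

The claim depends on the sample being amorphous on both sides of the exotherm, so the step to examine is 175 K at 1.9 GPa. That is only several kelvin below crystallisation, and recovered high-pressure crystals such as ice VIII can themselves turn into low-density amorphous ice on warming. A final pattern alone would therefore be ambiguous. However, you also record one before warming, where crystals would give sharp reflections. A halo that starts at high angle without those reflections excludes that route.

Could the exotherm merely be relaxation within the dense glass? Decompression at 140 K should already have relaxed it, and further relaxation would move the halo only slightly. Conversion to the low-density form shifts it from about 2.1 to 1.7 inverse ångströms, roughly five degrees with copper radiation, as density falls from about 1.13 to 0.94 g/cm³. Sample positioning errors amount to tenths of a degree, so neither effect could explain a large shift that lands on your controls.

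Crystallisation during warming is also a poor explanation. At 30 K/min, it normally occurs around 160–170 K and releases about 1.3 kJ/mol, whereas the amorphous transition releases roughly 0.5 kJ/mol near your temperature. Thermal lag of a few kelvin cannot bridge that gap, and enough ice to supply that heat, over a third of the sample, would give obvious peaks.

Finally, recording at 80 K means that you do not watch the change happen, but both forms persist at that temperature far longer than a measurement takes. Cooling at ambient pressure cannot restore the dense form, so the patterns preserve the two states, while calorimetry locates the conversion between them.

Yes, with those results across three batches, you could confidently report that your compressed glass undergoes the polyamorphic transition from high-density to low-density amorphous ice. The work can go ahead as planned.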